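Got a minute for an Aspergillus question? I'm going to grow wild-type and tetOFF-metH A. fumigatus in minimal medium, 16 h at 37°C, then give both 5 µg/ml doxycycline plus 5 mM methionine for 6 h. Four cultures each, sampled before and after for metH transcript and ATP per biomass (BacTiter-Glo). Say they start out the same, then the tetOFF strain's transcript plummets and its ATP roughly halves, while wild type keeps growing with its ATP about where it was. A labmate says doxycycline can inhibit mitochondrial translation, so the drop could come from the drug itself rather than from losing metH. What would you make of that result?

In a tetOFF strain, doxycycline binds the tetracycline-controlled transactivator and releases it from the promoter, so metH transcription stops and methionine synthase declines through turnover and dilution. Doxycycline can also inhibit mitochondrial ribosomes, given their bacterial ancestry, but that action doesn't need the tetOFF cassette. It would apply to both your strains.

So if the drug alone were halving ATP, you'd see that in the wild type, which got the same 5 µg/ml for the same six hours in the same medium. Instead, it kept growing and held its ATP. Your labmate's explanation would require the engineered strain to be much more sensitive to mitochondrial inhibition for some reason unrelated to metH, and nothing about the cassette or the matching baselines suggests that. Your control has answered the objection.

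I'd conclude that repressing metH lowers ATP per biomass. Since that happens with 5 mM methionine supplied, it suggests the fungus needs the enzyme for more than making methionine. That makes biochemical sense, as the reaction also consumes homocysteine and regenerates tetrahydrofolate, though these measurements don't identify the link to ATP.

Calculate the before-to-after change for each culture and compare those changes between strains, four against four. Show the wild-type data alongside the knockdown, and readers with the same question will see the answer straight away.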